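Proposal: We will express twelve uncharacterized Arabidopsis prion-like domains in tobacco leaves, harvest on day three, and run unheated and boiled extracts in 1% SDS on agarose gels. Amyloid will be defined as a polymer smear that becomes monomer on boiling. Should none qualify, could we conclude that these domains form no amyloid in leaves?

Review: Your definition asks unknown proteins to behave like familiar ones. Such definitions reject real but atypical members. Immunologists who identify Thetis cells by one marker, for instance, lose much of a subset that barely expresses it.

Your marker is collapse on boiling, so the toughest amyloids could be reported as absent. Limited evidence from yeast shows that an amyloid can partly survive boiling, or enter the gel only afterwards, probably because heat fragments oversized assemblies. In plants this is only a suspicion, but it blocks your conclusion.

Please count a smear in either lane as evidence of amyloid, whether or not it collapses. Verify heating with a heat-sensitive amyloid control, then test positives in cells for thioflavin T staining and hexanediol resistance.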